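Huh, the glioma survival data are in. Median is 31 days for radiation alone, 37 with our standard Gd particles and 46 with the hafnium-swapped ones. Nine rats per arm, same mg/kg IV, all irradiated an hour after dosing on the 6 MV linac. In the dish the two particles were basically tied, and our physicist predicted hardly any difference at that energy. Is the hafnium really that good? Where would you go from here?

Probably not atom for atom. With a tie in the dish and little predicted difference at 6 MV, my bet is that more hafnium was in the tumor when the beam came on. Swapping the metal can change charge, size and stability, and therefore circulation and retention. That could still make it a better agent, but Gd might catch up with different dosing or timing.

I'd go in this order:

1. Check the survival curves. With nine per arm, 37 versus 46 days could be chance, so compare those arms directly by log-rank and look at the hazard ratio's confidence interval. Confirm that starting tumor sizes and treatment days were balanced.

2. Compare what you injected. Measure metal content, zeta potential and size distribution, including after serum incubation. Equal particle mass needn't mean equal moles of metal. If your particles are near the renal threshold of roughly 6 to 8 nm, size both by Taylor dispersion analysis, since DLS can miss a 1 to 2 nm increase that may markedly slow clearance.

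3. Measure delivery, which is the most informative next experiment even if the sizes match. Give matched molar metal doses and collect blood, then perfuse and take tumor, opposite hemisphere, kidney and liver for ICP-MS. Start with five rats per particle at one hour, adding 15 minutes, 4 hours and 24 hours if you can. One hour may not suit both, so find when each remains high in tumor but has fallen in blood and normal brain. Check spike recovery, since hafnium often needs a little HF to stay dissolved, a job for an equipped ICP lab.

4. If hafnium levels are higher, repeat survival with the Gd dose or timing adjusted to match tumor metal. If the gap closes, delivery explains it. Randomize by MRI tumor volume, blind the endpoint calls, include particle-only arms, and power for a smaller gap than you saw.

5. If levels are equal, map sections by laser ablation ICP-MS, since bulk measurements miss differences at the invasive margin. Only if distribution also matches would I pursue a hafnium-specific effect, starting with DNA damage and immune infiltration.

Save some of both original batches now, in case the advantage belongs to that particular prep.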